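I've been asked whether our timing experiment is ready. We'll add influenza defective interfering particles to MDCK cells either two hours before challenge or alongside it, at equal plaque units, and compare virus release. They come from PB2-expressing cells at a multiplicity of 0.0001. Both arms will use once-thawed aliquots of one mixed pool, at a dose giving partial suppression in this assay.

Most people would worry about repeated freezing, but each aliquot is thawed only once.

I'm more interested in dosing by a count that doesn't test function, which can flatter a preparation, much as inspecting polymer channels before sealing overstates their final depth. Producer-supplied PB2 makes the interfering segment dispensable. Very low multiplicity can therefore give normal titres with over tenfold weaker suppression, probably because particles without the segment accumulate.

That may well have happened to this pool. To distort my comparison, though, it would have to differ between arms or leave no effect to measure. Both get the same mixture at an active dose. I'll run the plan as written, with equal plaque units.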